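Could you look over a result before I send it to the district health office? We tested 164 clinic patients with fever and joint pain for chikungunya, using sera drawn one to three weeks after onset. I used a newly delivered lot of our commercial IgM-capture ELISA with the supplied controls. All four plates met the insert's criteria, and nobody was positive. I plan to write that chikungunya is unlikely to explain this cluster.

Hold the report, because those negatives are unverified. The supplied positive and cutoff controls may be surrogates, such as biotinylated IgM, that give signal without antigen or detection antibody. If either reagent is faulty in your new lot, you would get exactly these plates even from infected patients.

Obtain independently confirmed chikungunya IgM serum, preferably a reliable weak positive, and retest with it and a negative serum on each plate. Accept negatives only from plates where both read correctly. If the known positive is missed, send your samples to a reference laboratory.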